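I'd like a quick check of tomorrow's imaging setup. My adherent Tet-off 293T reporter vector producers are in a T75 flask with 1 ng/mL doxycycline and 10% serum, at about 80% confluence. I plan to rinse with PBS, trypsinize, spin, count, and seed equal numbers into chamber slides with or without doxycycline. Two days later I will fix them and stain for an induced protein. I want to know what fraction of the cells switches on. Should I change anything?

Your plan is fine, including the PBS rinse. Rinsing these producers is a concern when they are induced in place and the same layer must support days of supernatant collection. There it tends to lower the accumulated yield and make it less predictable, probably by loosening cells, so a plain medium change is preferable. You are about to trypsinize and reseed by count, which leaves no layer to preserve. The rinse also removes serum that would inhibit the trypsin.

1. Run PBS gently down the flask wall, tilt it across the cells, and aspirate it.
2. Trypsinize briefly and quench with doxycycline-free complete medium, using tetracycline-free serum.
3. Pellet the cells, remove the supernatant, and resuspend in the same kind of medium.
4. Count viable cells and seed replicate chambers equally, restoring 1 ng/mL doxycycline in the controls.
5. Fix and stain on schedule, then image all chambers with identical settings.

Set the positive threshold from the repressed controls, and report positive cells divided by all cells scored for each chamber.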